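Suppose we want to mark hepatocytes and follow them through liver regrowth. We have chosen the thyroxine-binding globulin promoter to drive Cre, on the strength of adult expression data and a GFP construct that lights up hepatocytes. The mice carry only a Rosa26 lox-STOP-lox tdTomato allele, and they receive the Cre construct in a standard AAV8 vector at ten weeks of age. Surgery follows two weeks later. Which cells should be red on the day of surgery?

The Cre gene first enters these animals when they are ten weeks old. To see why that decides the matter, start from how a cell becomes red.

1. Cre removes the stop cassette, and the altered DNA passes to every daughter cell. A cell is therefore red if recombination occurred in it or in any ancestor.

2. It follows that a prediction must cover the whole period during which Cre could have been made. A GFP construct reports only the recent part of that period.

3. For an inherited, constitutive driver, the period includes early development, when a few cells give rise to the entire body. Mouse Tnfrsf17 (BCMA) is restricted to antibody-secreting cells in adults but is briefly transcribed in 4- to 8-cell embryos, which probably explains why BCMA-Cre labels the whole animal. With such a driver, we would examine each stage from oocyte through early post-implantation, however clean the adult direct reporter looked.

4. Here the period begins at injection. The embryos contained no Cre gene, so whatever this promoter can do in an embryo, it had no opportunity to do it. Embryo transcriptomes could not change our prediction.

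5. The red cells are therefore those that take up the vector and use the promoter in adulthood, together with any daughters born since. AAV8 transduces mouse hepatocytes efficiently, and the adult data show that the promoter works in them. We predict red hepatocytes, with the fraction depending on dose.

6. We confirm this in the ordinary way. At two weeks, we section livers from a few injected mice, stain for a hepatocyte marker such as HNF4α, and count both the red fraction of hepatocytes and any red cells lacking the marker. Reporter littermates given a vector without Cre establish the background.

Adult expression is the right evidence for this design, and the experiment can proceed as planned.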